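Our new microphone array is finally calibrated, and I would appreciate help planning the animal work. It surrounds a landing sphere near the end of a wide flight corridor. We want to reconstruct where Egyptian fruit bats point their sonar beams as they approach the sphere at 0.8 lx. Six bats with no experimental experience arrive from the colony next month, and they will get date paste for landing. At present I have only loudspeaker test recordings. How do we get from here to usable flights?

Most people would set 0.8 lx on the first night and wait for the bats to find the sphere by echolocation. That risks leaving you with few or no trained animals after about a hundred attempts apiece. These bats can perform in dim light once a place is familiar, yet may fail to learn it there, probably because they acquire the layout through vision. Teach the task in a bright corridor first.

1. Install the sphere and array in their final positions, and mark the sphere's location precisely. Spread inaccessible date paste around as an odor control.
2. Provide about 28 lx and let the bats fly at will until they discover the reward.
3. Under the same lamps, run releases from assorted starting points, pausing three minutes after landings. A bat passes when it succeeds on 80% of releases on two consecutive days.
4. Reduce the light to 0.8 lx without rearranging anything. Train each animal for as long as it needs to pass again. Score landings after multiple approaches as successes and note direct ones separately, since circling increases in dim light and a stricter rule could exclude trained bats.
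5. Collect beam data only after that second pass, expecting about one flight in five to miss. For a bat that gets stuck, extra lit sessions or gradual dimming are sensible but untested. Revisit the lighting before requesting more animals.
6. Check for reliance on memory by displacing the sphere about 15 cm on no more than one trial daily, in the middle of a session. Your array can show whether clicks point toward the former position.

Support for this sequence is limited, and bats with little lit practice may transfer slowly, so use individual daily scores to revise your timetable. When reporting, state that the animals learned with vision available and may still see something at 0.8 lx.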